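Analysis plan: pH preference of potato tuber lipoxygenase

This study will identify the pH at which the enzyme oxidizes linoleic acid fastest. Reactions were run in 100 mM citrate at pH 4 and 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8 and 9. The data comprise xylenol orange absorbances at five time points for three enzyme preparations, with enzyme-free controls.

Each of the six conditions will receive its own blank and hydroperoxide standard curve, prepared at 100 mM from the reaction buffer batch and developed exactly as the samples were. Buffer and pH can shift the color response about twofold despite excess reagent acid, so a pooled calibration could misplace the optimum however well replicates agree. Concentrations will equal control-subtracted absorbance divided by the corresponding linear slope. Rates will be calculated and ranked only after this conversion, and after a known hydroperoxide concentration reads correctly in all six conditions.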